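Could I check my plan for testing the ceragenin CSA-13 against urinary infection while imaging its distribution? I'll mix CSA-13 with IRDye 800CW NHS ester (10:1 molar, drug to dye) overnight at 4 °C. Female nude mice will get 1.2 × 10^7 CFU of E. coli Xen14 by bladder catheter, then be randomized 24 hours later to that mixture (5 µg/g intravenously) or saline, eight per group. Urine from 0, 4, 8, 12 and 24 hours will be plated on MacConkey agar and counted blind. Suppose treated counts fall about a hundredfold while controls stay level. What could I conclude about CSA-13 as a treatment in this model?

If this result were to mislead you despite steady saline controls, the first place I'd look is the syringe, because saline says nothing about what labelling did to the drug. The NHS ester reacts with amines that CSA-13 needs for binding bacterial membranes, and a bulky, anionic dye could well weaken the conjugate. However, at ten drug molecules per dye, at least 90% of the CSA-13 stays unmodified. Even a completely inactive conjugate would only reduce 5 µg/g of drug to about 4.5 µg/g. To produce the effect itself, the labelled minority or the free dye would have to be far more potent than the parent, which is implausible.

The other step saline can't check is killing after collection, since only treated urine could carry drug into the tube and onto the plate. That would have to remove about 99% of viable bacteria to explain your result. Serial dilution and diffusion into agar greatly reduce exposure on the plate, and urine active enough to kill that well in a promptly processed tube should already have been killing in the bladder. With immediate dilution and plating, I think this is an unlikely explanation, and counts that scale properly across dilutions would argue against inhibition on the plate.

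You could reasonably conclude that intravenous CSA-13 at about this dose reduces urinary E. coli roughly a hundredfold within 24 hours in this model, with the activity attributable to the unmodified drug. That is a real short-term treatment effect, although urine counts over one day don't establish tissue clearance or lasting cure. The images will follow the conjugate and any free dye, so they need not map the unlabelled drug, but that doesn't weaken the conclusion from your colony counts.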